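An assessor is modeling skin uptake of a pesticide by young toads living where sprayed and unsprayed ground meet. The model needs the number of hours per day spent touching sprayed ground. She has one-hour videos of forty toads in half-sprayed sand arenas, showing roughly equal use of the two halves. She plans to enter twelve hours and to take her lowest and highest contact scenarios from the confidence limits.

A toad's use of treated ground can change as the day passes. Early positions reflect where it was released and where it explores, while later ones increasingly reflect where it rests.

Let p be the treated fraction in the first hour and q the fraction over the remaining 23. Daily contact in hours is then H = p + 23q. Entering twelve hours assumes that q equals p, yet the videos contain no observation of q. With p = 0.5, arithmetic allows anything from 0.5 to 23.5 hours. Confidence limits on p therefore cannot bracket H. For an avoided product, true arena contact could be half her figure or less, and that error would pass into the uptake estimate.

She should record for a full day, with infrared at night, and score every 15 minutes. Omitting boundary positions, she can estimate each toad's H as 24 × treated counts / (treated counts + clean counts), then calculate an interval across animals. Until then, daily contact is undetermined. Even clear avoidance on sand would not establish protection in the field.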